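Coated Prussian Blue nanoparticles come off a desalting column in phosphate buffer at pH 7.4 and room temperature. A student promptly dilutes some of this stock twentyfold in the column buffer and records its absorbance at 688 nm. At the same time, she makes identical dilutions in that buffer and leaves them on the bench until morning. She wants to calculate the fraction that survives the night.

Blank-corrected absorbance follows A = εlc, where ε is absorptivity, l is path length and c is intact concentration. In one cuvette, an absorbance ratio therefore equals the surviving fraction whenever ε stays constant. Transfer from water to pH 7.4 breaks that condition, reversibly shifting the band and cutting its height by around 20% in seconds, so the reference must then be freshly mixed in buffer. Here, stock, reference and samples already share one medium and pH, so ε cancels. Her ordinary calculation stands: overnight survival is A(morning) / A(diluted stock).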